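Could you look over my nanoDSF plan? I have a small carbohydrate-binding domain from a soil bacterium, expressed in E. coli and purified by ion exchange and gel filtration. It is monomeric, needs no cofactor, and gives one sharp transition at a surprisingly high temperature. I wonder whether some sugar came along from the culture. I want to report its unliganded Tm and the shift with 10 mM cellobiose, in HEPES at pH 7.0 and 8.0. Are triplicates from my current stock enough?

First compare untreated samples with samples whose protein, buffer and cellobiose have all been treated with Chelex chelating resin. Even a protein with no known metal site can collect zinc or another metal from reagents on its surface histidines and carboxylates. Metal bound to the folded state raises Tm and can survive gel filtration, so triplicates could simply repeat an inflated value.

1. Split the stock and leave half untreated.
2. Wash the resin and equilibrate it in assay buffer until the pH holds, since it starts out alkaline.
3. Treat protein, buffer and cellobiose separately with about 50 mg of resin per mL, mixing gently for an hour. A 0.1 mol% metal impurity in your 10 mM sugar would supply 10 µM metal.
4. Remove the resin, transfer to metal-free plastic, and recheck pH and protein concentration.
5. Melt treated and untreated samples, with and without cellobiose, in triplicate at both pH values. Match concentrations and ramp rates.
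6. Calculate the treatment effect as Tm(untreated) − Tm(treated), and the ligand shift as Tm(treated, with cellobiose) − Tm(treated, alone).
7. If the treatment effect clearly exceeds replicate scatter, check that about 1 mM EDTA gives a similar Tm and that a second treatment lowers it no further. Add back about one equivalent of the suspected metal, which ICP-MS can help identify. A recovery in Tm argues against protein damage.
8. Report the treated baseline and describe the treatment. Label any unchecked value "as purified".

There is little evidence on how common or large this error is, so let your comparison decide. If neither resin nor EDTA moves Tm, exchangeable metal is unlikely to matter. Carried-over sugar remains possible because chelation leaves it in place, but it should not be your only suspect.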